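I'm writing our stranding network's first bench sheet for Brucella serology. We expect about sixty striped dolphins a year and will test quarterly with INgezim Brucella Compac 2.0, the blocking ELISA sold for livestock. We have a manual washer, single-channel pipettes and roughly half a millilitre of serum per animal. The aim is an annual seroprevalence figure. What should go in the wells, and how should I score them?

Being able to run a kit on a new species doesn't mean its calibration comes along. Blocking tests ask only whether the kit's antibody was kept off the plate. They don't ask what kept it off, so ordinary constituents of an unfamiliar sample can pass for a specific response when enough is present.

That is probably what dolphin serum does at livestock strength, and it would push your annual figure upwards. Even a population free of Brucella would appear a little over 20% seropositive at 1:5, and about 7% at 1:10. You can't simply dilute as far as you like, either, because at 1:40 the kit starts to miss culture-positive dolphins.

The best-supported setting is 1:20, where false positives drop out and confirmed infections remain detectable. Mark it as provisional on the sheet, since it lacks independent validation and degraded carcass sera may behave differently. If you want to verify it, titrate culture-confirmed sera alongside dozens from previously seronegative captive dolphins with no wild contact or compatible illness. Your strandings of unknown status won't do as negatives.

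For routine plates, write "5 µL serum plus 95 µL diluent per well", and make clear that this is the final dilution. Divide each sample's optical density by the negative control's, subtract that from one and multiply by 100. Score 40% or more as seropositive.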